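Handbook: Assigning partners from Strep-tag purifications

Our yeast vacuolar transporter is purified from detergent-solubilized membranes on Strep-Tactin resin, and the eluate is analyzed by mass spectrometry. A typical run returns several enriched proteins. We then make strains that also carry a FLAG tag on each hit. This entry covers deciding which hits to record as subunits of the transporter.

The customary rule keeps only hits whose own purification returns the bait. It can discard most true subunits, because many pairs co-purify one way only.

1. Separate gently solubilized crude membranes by native PAGE and blot for both tags. Co-migration leads the decision because it requires no capture step.
2. Include an untagged strain for each antibody, since background bands can resemble large complexes.
3. When a hit has no native band, titrate the detergent down before retagging, excluding or downgrading it. Detergent can remove one subunit from an otherwise intact assembly.
4. Purify in both directions with negative controls. Specific recovery either way counts, while a failure is uninformative.
5. Record a subunit when reproducible co-migration accompanies that recovery. Co-migration alone is provisional. Co-purification alone, after titration, means association, because bystanders also reach eluates.

Experience differs between labs, so check these rules on an established subunit. They do not apply if the transporter falls apart on native gels.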